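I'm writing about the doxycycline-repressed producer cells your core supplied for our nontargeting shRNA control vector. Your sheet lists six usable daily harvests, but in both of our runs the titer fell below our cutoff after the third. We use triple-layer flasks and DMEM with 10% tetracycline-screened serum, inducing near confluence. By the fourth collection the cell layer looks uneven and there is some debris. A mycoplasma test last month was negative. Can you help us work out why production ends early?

My best bet is that the cells are overgrowing and exhausting the medium just as VSV-G and protease toxicity builds. Some decline is normal after induction, but starting near confluence can bring it forward. I would consider these causes, in order.

1. The culture may be too dense or underfed. Yellow medium between collections supports this. Try inducing at 60 to 70% confluence, with 100 to 150 mL per 500 cm² flask and vented caps. Feed twice daily if glucose falls below about 1 g/L.

2. Rinsing at induction or daily exchanges may be stripping the fragile layer. Look for bare streaks or lifting sheets just after handling. If you rinse, try simply draining and refilling with doxycycline-free medium. For 293T producers grown in about 1 ng/mL doxycycline, medium changes remove enough drug, and rinsing tends to lower total yield. Add warm medium gently, equalize it between layers, and check that the shelf is level. Polylysine coating is unlikely to add harvests.

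3. The cells may have drifted through long passage or incomplete repression. Weak early titers or syncytia before induction would point here. Thaw an early vial and replenish doxycycline at the specified concentration every two days during expansion.

To separate these, run T75 flasks at your current density and at 60 to 70%, alongside one usual triple flask. If you normally rinse, include rinsed and unrinsed flasks at each density, since the benefit may vary by line. Match the medium volume per area, and record glucose, floating cells and titer daily. Improvement at lower density implicates crowding, while improvement in unrinsed flasks implicates the wash. If all the T75s last longer, suspect medium distribution or handling in the triple flask. If everything fades together, repeat with a fresh vial.

Freeze an aliquot of each harvest and titer them together, so that assay variation doesn't distort the curve. Compare total transducing units too, since a lower starting density or skipping the rinse may weaken the first harvest while improving the later ones.

If fresh cells still stop early, vector protein toxicity is probably setting the limit in this format. In that case, take three harvests from each of two staggered batches. A marginal fourth harvest may still be usable after clarification and concentration.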